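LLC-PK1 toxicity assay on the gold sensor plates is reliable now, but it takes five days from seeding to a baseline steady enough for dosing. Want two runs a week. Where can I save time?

Seed more densely first, because much of those five days is probably spent growing to confluence. Try two and three times your current density, or roughly 100,000 to 200,000 cells per square centimetre, so that the surface is nearly covered on attachment. A steady baseline by 48 to 72 hours is a reasonable target, although LLC-PK1 cells still need time to form junctions and polarise.

Check your existing traces to see where the time goes. A long climb points to growth, which denser seeding will shorten. A slow drift after confluence suggests maturation, which is harder to hurry. If the cells are slow to attach, use actively growing cultures, minimise trypsin exposure, and try a coating of collagen or polyethyleneimine (PEI), whose positive charge can help epithelial cells attach and spread on gold. Apply 100 µg/mL PEI for two hours at 37 °C, including blanks, then wash twice with sterile water, since free PEI is toxic. Its benefit varies between labs and may not hold for LLC-PK1, so check settling time and cell health against uncoated and collagen wells. If the delay follows feeding, make the last medium change the evening before dosing, then add compounds as a small volume of warmed 10-fold stock. Coating plates and equilibrating them with medium beforehand also takes those steps off the schedule.

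Test this on one plate, with your current density alongside the two higher ones. Define readiness in advance using the drift you accept now, measured over several hours. Then compare a reference toxicant's dose response, vehicle controls and replicate scatter with your five-day protocol, and repeat the best condition twice before switching. This matters because density, coating and maturity can change transporter expression and sensitivity, even when the baseline looks identical. Denser cultures also exhaust their medium sooner, so feed daily.

If sensitivity shifts, or you would rather leave a reliable assay alone, overlap the runs. Mature the plates in an ordinary incubator and use the instrument only for baseline and exposure. Seeding on Wednesday and Saturday gives dosing on Monday and Thursday, while Thursday and the following Sunday gives Tuesday and Friday. Allow a few hours for settling after transfer. Provided your exposure lasts no more than about 48 hours, this gives you two runs a week without revalidating the biology.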